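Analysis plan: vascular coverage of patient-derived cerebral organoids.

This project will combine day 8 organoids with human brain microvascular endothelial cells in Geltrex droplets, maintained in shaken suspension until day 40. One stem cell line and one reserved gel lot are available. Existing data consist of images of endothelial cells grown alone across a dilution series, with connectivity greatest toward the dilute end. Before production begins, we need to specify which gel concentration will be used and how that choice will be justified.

Default and rationale. The default will be 80% Geltrex. The existing images will not be used to select or exclude concentrations, because they treat the gel as a permanent scaffold. In coculture it degrades and hands the cells to the expanding organoid, where networks form. Following those images, or compromising with undiluted gel, could leave us 20 to 40 percentage points too dilute. Droplets at 60% are already easily broken.

Conditions. Organoids will be randomly assigned to 70%, 80% or 90% gel, each at 2,000 cells per µL in 25 µL. For 80%, 5 µL of cells at 10 million per mL in cold endothelial medium will be mixed on ice with 20 µL of Geltrex. Suspension volume and density will be adjusted for the other groups.

Culture. Droplets will set around organoids on dimpled Parafilm for 30 minutes at 37°C, then be rinsed gently into anti-adherence-treated six-well plates. Feed will be endothelial and organoid medium at 1:7, with 50 ng/mL VEGF. Three static days in the expansion mixture will precede shaking in the maturation mixture at about 85 rpm, adjusted for our shaker. Medium will be replaced every three to four days through day 40.

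Outcomes. Intact droplets will be counted after transfer and at each feed, as a fraction of all those embedded. Droplet area will be tracked, with gradual degradation recorded separately from breakage. Endpoint measures will be CD31-positive coverage, junction density and free ends on the organoids, with ingrowth confirmed in sections.

Decision rule. Adequate vascularization will be defined before imaging. We will dilute below 80% only if it misses that standard and the softer droplets survive. More branching alone will not justify a change.

Limits. The starting thresholds derive from one laboratory and line, without quantified breakage, hence this local check. No claims about perfusion or barrier function will be made.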